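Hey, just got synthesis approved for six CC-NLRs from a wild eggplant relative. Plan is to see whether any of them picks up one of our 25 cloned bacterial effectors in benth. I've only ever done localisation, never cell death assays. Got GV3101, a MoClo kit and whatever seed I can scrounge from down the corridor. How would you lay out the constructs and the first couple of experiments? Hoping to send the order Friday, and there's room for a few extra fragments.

I'd order all six as Level 0 coding modules without stop codons, with internal BsaI and BpiI sites silently removed. Assemble each under 35S, both untagged (restoring the stop) and with a small C-terminal tag, since N-terminal tags often disable CC-NLRs.

Check the gene models and run a quick phylogeny before Friday. If any fall in the NRC-dependent clade, spend the spare fragments on your species' NRC helpers, or eggplant's, because benthamiana's can fail to work with a foreign sensor or be triggered by it without an effector. Autoactive MHD mutants and inactive P-loop mutants can be made by PCR later. Ask down the corridor for wild-type and nrc2/3/4 seed, plus a positive pair such as Bs2 and AvrBs2.

While you wait, test each effector alone. Use four- to five-week-old plants and OD600 0.3 per strain in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone. Expect some to cause damage by themselves, and retry those at lower OD or in tobacco. Test the NLRs alone when they arrive. If one kills wild type but not nrc2/3/4, screen it in the knockout with one of your NRCs in every mix. First check that this helper stays quiet with that NLR and supports a known NRC-dependent pair.

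Then run all 150 pairs individually, on at least three plants each, with the positive pair and each partner plus GFP on the same leaf. Rotate spot positions, skip p19 initially, and score on days two to five. Repeat hits three times, and check expression by western before trusting a negative.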